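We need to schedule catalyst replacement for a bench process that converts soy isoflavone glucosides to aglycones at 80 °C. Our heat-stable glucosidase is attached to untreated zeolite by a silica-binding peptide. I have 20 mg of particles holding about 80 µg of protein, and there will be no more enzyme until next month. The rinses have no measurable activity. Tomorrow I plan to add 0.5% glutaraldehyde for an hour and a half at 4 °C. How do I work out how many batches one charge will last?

Raise tomorrow's glutaraldehyde concentration to 10%. With only one preparation, too little crosslinking is the larger risk. A brief, cold exposure to 0.5% may leave something like half your enzyme free to come off, so your schedule could end up reflecting avoidable leaching.

Clean rinses show only that the peptide holds in buffer. Its grip remains reversible, and untreated zeolite has no amines for glutaraldehyde to react with. You need enough links between enzyme molecules to hold them as a network.

1. Wash the particles in 50 mM phosphate, pH 6, and reserve 5 mg as an uncrosslinked control.
2. Suspend the other 15 mg in 300 µL of fixative, working in a fume hood. Stock volume is final volume times target concentration divided by stock concentration, giving 120 µL of 25% stock with 180 µL of buffer.
3. Rotate at 4 °C for 1.5 hours, and follow with three 1.5 mL buffer washes.
4. Treat a small portion of each preparation with 1 M betaine, pH 6, for five minutes at room temperature, three times in all. This should strip the control.
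5. Compare the starting activity with that in the eluates and solids. Activity eluted from the fixed sample calls for further crosslinking. Activity missing from the total points to inactivation or poor diffusion, and the clumping you should expect could contribute to the latter.
6. Run both remaining portions through successive batches of your actual soy substrate at 80 °C. Keep the control throughout, as it may lead in the early batches.

Set the replacement interval at the last batch that meets your conversion target within the allowed time. Treat it as provisional, because 10% rests on experience with few enzymes and may not be your optimum. When more protein arrives, test 0.5% through 10% and adopt the lowest level that stops elution and keeps activity.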